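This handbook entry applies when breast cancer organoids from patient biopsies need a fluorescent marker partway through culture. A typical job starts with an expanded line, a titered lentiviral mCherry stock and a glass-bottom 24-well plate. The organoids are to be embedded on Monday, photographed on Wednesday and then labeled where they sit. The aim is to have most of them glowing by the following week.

Pipetting vector over ordinary Matrigel domes labels almost nothing, because the set gel restricts access.

1. Mix cold Matrigel 1:1 with packed 0.5 wt% alginate microgels. This largely removes the barrier, despite what bulk alginate's tight mesh suggests.
2. Seed shallowly, since deep organoids grow poorly, and set at 37 °C for 5–10 minutes.
3. Add vector to the medium on Wednesday. Expect roughly nine in ten organoids to label, though not necessarily in every cell.
4. Confirm the yield against pure Matrigel and vector-free wells, because evidence covers just one organoid type and reporter.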